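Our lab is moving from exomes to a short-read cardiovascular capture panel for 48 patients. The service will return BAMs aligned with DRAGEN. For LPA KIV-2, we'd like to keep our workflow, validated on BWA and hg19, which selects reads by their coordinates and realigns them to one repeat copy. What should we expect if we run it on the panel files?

Remap all the panel reads to the whole of hg19 with your validated BWA version and options before selecting any. A panel still leaves the first alignment to divide reads between KIV-2 and its near-identical neighbors, and realignment cannot rescue those you never selected. A substantial accuracy loss is established for exomes when Sentieon files feed a BWA workflow. With DRAGEN and a panel, it is a risk whose size you can't predict, though running both versions would show whether calls change. For just 48 patients, remap everyone and use those calls.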